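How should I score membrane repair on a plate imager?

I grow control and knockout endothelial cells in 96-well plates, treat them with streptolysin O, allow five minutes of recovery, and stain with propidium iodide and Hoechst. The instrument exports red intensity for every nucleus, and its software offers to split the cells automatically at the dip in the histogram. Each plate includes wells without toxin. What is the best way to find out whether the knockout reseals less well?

Set the threshold yourself at the upper limit of the no-toxin nuclei, and compare the lines after one to two minutes of recovery at several doses. The automatic split mainly finds cells that failed outright. A nearly sealed cell has a faintly red nucleus that lands below the dip, whether a camera or a cytometer measures it.

For each line, remove the already dead cells from the no-toxin data and take the 99th percentile of nuclear intensity. Lock that cutoff and the exposure across doses, making sure faint signals are detectable.

On your next plate, try 50 to 300 ng/ml, bound cold. Warm quickly with calcium buffer, stop with ice-cold buffer, and then stain every well for the same time. Five minutes after a gentle wound, a sluggish knockout may already look normal.

Report the fraction over the cutoff at each dose, separated into intermediate and bright nuclei. Calcium-free wells define bright and show whether wounding was comparable.

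Not every lab finds a benefit, so check whether your own low-intensity peak actually moves relative to untreated wells.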